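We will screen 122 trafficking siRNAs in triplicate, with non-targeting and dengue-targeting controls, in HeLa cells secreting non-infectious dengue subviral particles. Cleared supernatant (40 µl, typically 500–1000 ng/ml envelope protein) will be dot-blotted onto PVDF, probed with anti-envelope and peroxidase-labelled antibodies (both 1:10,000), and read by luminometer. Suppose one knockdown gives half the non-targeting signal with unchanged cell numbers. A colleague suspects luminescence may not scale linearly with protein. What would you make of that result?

I start with envelope protein leaving the cell. A knockdown could reduce its synthesis or divert it to degradation as well as block export, and each would lower the amount in the supernatant. That matters for the mechanism, but the decrease would still be real.

Next, 40 µl delivers 20 to 40 ng to the PVDF, far below its microgram-scale capacity per dot. Any serum protein could compete for binding, but the medium is the same in every well, so I expect a similar fraction to be retained.

Then antibodies and peroxidase turn that protein into light. Could this step manufacture a halving? With tens of nanograms, dilute antibodies and a luminometer's wide range, I expect a roughly proportional response. Saturation would compress differences, making the true drop larger. To turn a trivial decrease into a halving, the response would have to be steeply superlinear, and I see no reason for that here.

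I would read this as roughly half as much secreted envelope protein, and a hit worth pursuing. A twofold dilution series of control supernatant in medium would answer the colleague cheaply. I would then confirm with an independent siRNA and check cell lysates to distinguish impaired export from reduced production.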